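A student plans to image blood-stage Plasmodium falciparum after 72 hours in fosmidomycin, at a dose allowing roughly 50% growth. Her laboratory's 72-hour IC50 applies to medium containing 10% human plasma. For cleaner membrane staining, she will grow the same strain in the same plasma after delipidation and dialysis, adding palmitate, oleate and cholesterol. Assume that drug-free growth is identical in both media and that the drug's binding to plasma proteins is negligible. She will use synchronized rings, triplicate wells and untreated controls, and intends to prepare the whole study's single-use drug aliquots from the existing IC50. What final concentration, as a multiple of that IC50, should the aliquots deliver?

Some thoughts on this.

The obvious answer is one times the IC50, provided the medium change leaves sensitivity alone. Negligible protein binding removes a shift in free drug, and identical untreated growth argues against general starvation. The strain and exposure time also match. But equal growth without drug only shows that the medium is adequate while the parasite can make its own isoprenoids.

Fosmidomycin blocks that synthesis in the apicoplast, and much of its effect comes from the resulting loss of protein prenylation. Once synthesis is restricted, an outside supply that was previously dispensable could matter. Exogenous prenyl alcohols such as geranylgeraniol can partly bypass the block, and plasma carries isoprenoid lipids that delipidation would be expected to remove. Palmitate and oleate cannot replace them, and cholesterol cannot be converted back into prenyl precursors.

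So the existing IC50 may include some protection from plasma lipids. Without it, the same dose could suppress growth by considerably more than half, leaving her imaging dying parasites while the untreated controls look perfect. Synchronization and triplicates would only make that wrong dose more reproducible. I'm unsure whether her plasma holds enough usable isoprenoid to produce a large shift, but I would expect any shift to be toward greater sensitivity.

No reliable multiple follows from these facts, although it is probably below one. Before preparing the whole study's aliquots, she should run one 72-hour dilution series in the actual imaging medium, extending well below the old IC50, with ordinary plasma medium alongside. The aliquots should then deliver the concentration that gives half growth in the delipidated medium.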